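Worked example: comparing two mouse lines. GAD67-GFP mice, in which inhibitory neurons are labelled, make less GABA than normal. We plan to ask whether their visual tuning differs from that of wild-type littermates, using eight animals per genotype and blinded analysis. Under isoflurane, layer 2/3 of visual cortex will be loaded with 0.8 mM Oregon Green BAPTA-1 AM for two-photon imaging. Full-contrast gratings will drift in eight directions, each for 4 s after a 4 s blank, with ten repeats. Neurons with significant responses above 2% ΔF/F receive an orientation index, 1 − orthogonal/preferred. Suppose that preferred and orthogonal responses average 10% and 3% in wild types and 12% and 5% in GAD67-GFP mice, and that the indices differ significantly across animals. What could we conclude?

The obvious reading is that neurons in GAD67-GFP mice are less orientation selective. The average responses give an index of 1 − 3/10 = 0.70 in wild types and 1 − 5/12 = 0.58 in the mutants. Both responses are two percentage points larger, which is proportionally a much bigger change at the orthogonal orientation.

Indicator saturation could in principle produce such a pattern. If mutant neurons simply fired more at every orientation by the same factor, and the dye compressed the largest signals, their index would fall with no real change in tuning. How much compression would that take? The orthogonal response rises by a factor of 5/3, so unchanged tuning predicts a preferred response near 17%, against the 12% observed. For a simple binding curve shared by both genotypes to erase the difference, the dye would have to reach its ceiling at roughly 15% ΔF/F.

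Oregon Green BAPTA-1 is a high-affinity indicator and does become nonlinear during strong bursts, but loaded somata can brighten by many tens of percent. Responses of 10–12% lie well below that ceiling. They are also close to one another, so the mild compression they undergo will be similar in the two groups. The genotypes differ most, proportionally, at 3% versus 5%, where the dye is closest to linear. Saturation is too weak here to explain the result.

The straightforward reading holds. Under isoflurane, responsive layer 2/3 neurons in GAD67-GFP mice have an orientation index about 0.12 lower than those of their littermates, because they respond disproportionately more to the nonpreferred orientation, as would be expected with weaker inhibition.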